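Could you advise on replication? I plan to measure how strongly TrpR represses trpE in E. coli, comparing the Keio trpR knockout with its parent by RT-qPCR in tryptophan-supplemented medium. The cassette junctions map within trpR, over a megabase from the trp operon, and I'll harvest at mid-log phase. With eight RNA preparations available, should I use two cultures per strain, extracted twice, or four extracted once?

Your estimate rests on a single library deletion, so I first asked whether it could have removed more than the regulator. Extra damage gets counted as regulation, and recurs faithfully in every replicate. Keio ΔyqhC has that problem: it also lacks the start of its neighbouring target, yqhD, making dependence look complete.

For that to happen, though, the missing DNA must reach a gene or control region behind the readout. Yours is confined to trpR, more than a million bases from the target, so use the strain as it is.

Grow four independent cultures per strain and extract each once, since repeat extractions tell you nothing about variation between cultures. Process the strains side by side, normalise to stable reference genes, and calculate the confidence interval on ΔCt differences before converting to fold change.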